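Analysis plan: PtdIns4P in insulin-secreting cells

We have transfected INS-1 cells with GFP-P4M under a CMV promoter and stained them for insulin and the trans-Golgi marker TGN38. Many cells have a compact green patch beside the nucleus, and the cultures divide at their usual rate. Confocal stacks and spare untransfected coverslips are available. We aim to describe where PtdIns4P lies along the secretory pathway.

The usual analysis selects bright cells and calls the patch Golgi, which assumes that the probe leaves membranes undisturbed. In Toxoplasma, abundant P4M creates a Golgi-like spot made of undersized vesicles holding granule cargo, probably by sequestering PtdIns4P. Those parasites still grow normally. Whether INS-1 cells respond similarly needs its own test.

Our primary comparison will therefore be insulin staining with and without the probe.

1. We will add cultures expressing the weaker binder GOLPH3 or non-binding P4M K568A, and bin cells by total probe fluorescence.
2. With GFP hidden, we will score insulin as dispersed, clustered or absent in at least 50 cells per condition in each of three replicates. Untransfected cells will define how much insulin normally lies near the nucleus.
3. We will measure the patch's overlap with insulin and TGN38.

A cargo-rich patch that emerges with rising P4M, beyond anything in untransfected or mutant cells, will be reported as probe-induced. The lipid map will use only bins whose insulin pattern matches untransfected cells.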